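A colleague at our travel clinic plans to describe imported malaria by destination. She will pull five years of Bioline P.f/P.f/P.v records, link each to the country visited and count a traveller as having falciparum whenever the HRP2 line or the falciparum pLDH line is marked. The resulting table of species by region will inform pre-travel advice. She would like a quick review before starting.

One rule needs changing. With this cassette, the falciparum pLDH line appears by itself in some malariae and ovale infections, so her table could overstate falciparum for destinations where those species circulate. The picture differs between laboratories, and she should compare the clinic's lots with its PCR-confirmed cases.

Travellers with that pattern still need immediate treatment covering falciparum. For the table, however, she should take their species from PCR or expert microscopy, and list anyone who has neither under "malaria, species unresolved". With that amendment, she can start.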